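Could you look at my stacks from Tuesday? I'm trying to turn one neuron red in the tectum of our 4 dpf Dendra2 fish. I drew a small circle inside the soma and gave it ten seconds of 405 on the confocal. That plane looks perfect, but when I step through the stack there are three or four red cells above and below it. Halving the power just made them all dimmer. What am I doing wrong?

I can't see your stacks here, but this sounds like conversion along the beam path. The 405 nm light converts Dendra2 in a cone above and below focus, and the pinhole only restricts detection. Halving the power dims everything without changing that geometry.

The best fix is primed conversion, in which blue light creates a short-lived intermediate that red light converts, mainly at their shared focus. An ordinary confocal can do this without extra optics.

1. Use an objective near NA 1.3, such as a 60x silicone lens. Confinement worsens quickly at lower NA.
2. Mount dorsal side against the coverslip and choose a superficial neuron, preferably within 50 µm of the glass.
3. Turn 405 off. Set 473 nm to 2 to 4 µW and 635 nm to 1 to 2 mW, measured at the sample. Lines at 488 and 640 nm should substitute.
4. Scan your circle with both simultaneously, at about 2 µs per pixel, for several seconds to a minute. If the red is weak, scan longer, since more blue bleaches Dendra2.
5. Check side views for red neighbours. Tectal somata are small and selectivity isn't guaranteed, so practise on spare fish and check cell health.

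If you must use 405, take your highest-NA water objective, park the beam at the soma's centre and give 100 to 200 ms pulses at low power. Check a stack between pulses and stop once the target is usable, since further exposure lets the neighbours catch up. Expect one bright cell with faint neighbours.

If neither is clean enough, inject Dendra2 plasmid with a neuronal promoter into non-transgenic embryos at the one-cell stage and convert an isolated expressing cell, or use single-cell electroporation. Ordinary two-photon conversion is inefficient for Dendra2, so I wouldn't start there.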